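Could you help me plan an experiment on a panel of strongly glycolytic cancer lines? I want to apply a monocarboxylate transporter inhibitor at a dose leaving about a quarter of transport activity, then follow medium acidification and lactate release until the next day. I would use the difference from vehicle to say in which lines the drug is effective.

The remaining quarter matters, because it may carry almost the entire lactate load. Partly inhibited pancreatic cultures sustain nearly normal output, conceivably through a rise in internal lactate. Results aren't uniform across labs, and breast cancer cells can stay suppressed, so test every line as follows.

1. Follow dense cultures for sixteen hours, buffered only with 2 mM each of HEPES and MES. Add up pH changes multiplied by buffering capacity, compare whole curves, and verify against lactate.
2. Measure permeability at both ends of treatment, since it might recover. Equilibrate cells containing a pH dye with 30 mM lactate for five minutes, then withdraw lactate in 25 milliseconds, maintaining drug. Divide initial pH slope × intrinsic buffering capacity by internal proton concentration × internal lactate. Estimate the latter as 30 mM × 10^(intracellular pH − loading pH).
3. Record intracellular pH, since acidification slows glycolysis. Where output drops, also count cells and test L-lactate tolerance at matched pH.

Score the drug as effective against transport wherever permeability stays low, and against glycolysis only where sustained output per cell falls too.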